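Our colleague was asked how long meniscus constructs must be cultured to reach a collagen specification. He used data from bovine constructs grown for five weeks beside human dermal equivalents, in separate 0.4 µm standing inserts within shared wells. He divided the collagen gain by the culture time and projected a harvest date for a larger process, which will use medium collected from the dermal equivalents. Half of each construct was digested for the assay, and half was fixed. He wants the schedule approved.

The schedule assumes that the bovine cells made the collagen and that medium alone will have the same effect. Neither has been shown. Fibroblasts can get from a collagen-based tissue into a neighboring insert within about three weeks and bury its contents in cells and matrix. A digest would count their collagen too, yet those cells will be missing from the larger process.

Support for this comes from qualitative imaging, the route is unknown, and results elsewhere are mixed. It may not have occurred here, so he should check as follows.

1. Examine the fixed halves first. Stain sections, including the outer surface, for a human-specific nuclear marker. Use dermal equivalent as the positive control and unexposed bovine construct as the negative. Cell shape and collagen I cannot identify the source.
2. Report the fraction of wells with human cells in the construct, and recalculate the rate with and without them. Do not subtract collagen in proportion to human cell numbers, since the populations may produce it at different rates.
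3. If handling may have stripped the surfaces, repeat the culture. Include cell-free gels and dermal equivalents paired with empty inserts. Clean empty inserts do not replace testing the constructs.
4. In that repeat, inspect floors, walls and constructs weekly. Photograph constructs before disturbing them at harvest, stain both membrane faces and the floor for nuclei, and repeat the species test. If cells cross, try hanging inserts or a fresh plate at each feed, and verify again.
5. Grow constructs in filtered conditioned medium alongside controls, sampling collagen over time. Base the harvest date on that curve, because it matches the intended process. A weaker response could also reflect unstable factors or a need for two-way signaling.

Approval should wait. The present data describe collagen accumulation during co-culture in which contact was not excluded.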